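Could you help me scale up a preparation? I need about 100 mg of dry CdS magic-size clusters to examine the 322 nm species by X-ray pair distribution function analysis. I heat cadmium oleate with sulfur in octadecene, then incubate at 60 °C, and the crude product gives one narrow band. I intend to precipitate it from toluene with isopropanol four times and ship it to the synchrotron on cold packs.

Change the ligand before you scale up. Purifying oleate-capped clusters can create regular quantum dots, making the structure look larger and more ordered than it is. Phenylacetate-capped clusters tend to come through intact, although experience differs among groups, so verify this on your batch.

1. Replace oleic acid with phenylacetic acid when making the cadmium precursor. Retune for solubility and reactivity, stop heating before dots nucleate, and incubate until the band stops growing.
2. Rehearse the washing on a small portion. Try an aprotic antisolvent too, since alcohols can favor the 311 nm isomer. Stop once free ligand is gone.
3. Record absorption before washing, between washes and after rapid vacuum drying. Reject conditions that move the band or add a long-wavelength tail.
4. Reconsider the cold packs. Even dry material can become the 311 nm isomer at 15 °C, returning at 50 °C. Time this change in your powder, then set drying, shipping and measurement temperatures accordingly.
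5. Scan promptly and repeat the spectrum. Sharp correlations should end by 10–20 Å, and any persisting farther suggest dots.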